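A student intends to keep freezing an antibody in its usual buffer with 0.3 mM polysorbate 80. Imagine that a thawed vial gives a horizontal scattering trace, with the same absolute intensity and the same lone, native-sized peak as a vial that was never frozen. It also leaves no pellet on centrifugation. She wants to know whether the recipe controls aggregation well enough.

She should keep the recipe.

Question 1. When would a horizontal trace mislead her?

It would mislead if aggregates had formed before recording and merely stopped growing. She would then need to choose her dose by the fraction that sediments.

Question 2. What rules that out here?

Such aggregates would produce a pellet, altered intensity or a larger peak. Her vial has no pellet and matches the unfrozen one on both optical measures.

Question 3. Is the low dose itself a reason to add more?

No. Submillimolar polysorbate 80 helps some proteins, so she should accept the result and continue at 0.3 mM.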